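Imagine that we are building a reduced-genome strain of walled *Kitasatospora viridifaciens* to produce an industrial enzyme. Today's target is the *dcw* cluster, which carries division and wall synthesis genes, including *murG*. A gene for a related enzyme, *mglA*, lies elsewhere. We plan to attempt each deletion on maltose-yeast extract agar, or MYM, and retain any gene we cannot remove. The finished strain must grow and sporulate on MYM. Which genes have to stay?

Follow that plan and you will keep *murG*, because selection on MYM yields no deletions of it. Yet the organism can do without it. Select on the high-sucrose L-phase medium called LPMA and you get the deletion. Move that mutant to MYM and it develops and sporulates like its parent.

How does it build a wall? MglA substitutes for MurG. As for why the selection plate matters, high osmolarity may switch on *mglA*.

So here is how we proceed. First, select the *murG* deletion on LPMA. Prepare the complete medium, horse serum and all, since leaving everything to the sucrose would be a gamble. Second, keep every stage of construction on LPMA, as any one of them could be the stage that needs it. Third, use sensitive PCR to confirm that no intact copy remains. Only then do you move to MYM, grow mutant and parent side by side for about a week, and compare them.

Do not let a handsome colony persuade you that nothing has changed. This mutant is more sensitive to penicillin and ampicillin, and we would want to measure its enzyme output too.

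Now, a trap for genome trimmers. You can readily delete *mglA* on MYM, so both genes will look removable when taken singly. But even in a wall-deficient derivative, LPMA does not give you cells completely lacking both. If *murG* goes, protect *mglA* from later rounds of trimming.

What about the rest of the cluster? We cannot assume that what works for *murG* will work for its neighbors. For each wall gene, split one transformation between MYM and LPMA, run a dispensable gene alongside, and count PCR-confirmed deletions per colony screened. Build each mutant wherever it appears, then test it on MYM.

For our strain, then, we remove *murG* on LPMA, keep *mglA*, and decide on the other wall genes after trying both media.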